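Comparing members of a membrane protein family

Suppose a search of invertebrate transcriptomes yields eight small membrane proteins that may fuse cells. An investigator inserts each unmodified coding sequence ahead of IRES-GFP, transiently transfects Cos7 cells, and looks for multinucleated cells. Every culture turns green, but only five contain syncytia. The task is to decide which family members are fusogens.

The remaining three cannot yet be called inactive. A downstream IRES-GFP can mask weak fusogens, and fluorescence does not measure the upstream protein. Before adding any tags, which can themselves impair activity, express each untagged sequence alone on its transcript in a shared backbone. Include empty vector, a known fusogen and separate GFP wells, then stain nuclei and F-actin. Make the calls from these cultures. Because the effect is thinly documented and unexplained, run the original plasmids alongside at matched times. Reproducible fusion in either format establishes activity.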